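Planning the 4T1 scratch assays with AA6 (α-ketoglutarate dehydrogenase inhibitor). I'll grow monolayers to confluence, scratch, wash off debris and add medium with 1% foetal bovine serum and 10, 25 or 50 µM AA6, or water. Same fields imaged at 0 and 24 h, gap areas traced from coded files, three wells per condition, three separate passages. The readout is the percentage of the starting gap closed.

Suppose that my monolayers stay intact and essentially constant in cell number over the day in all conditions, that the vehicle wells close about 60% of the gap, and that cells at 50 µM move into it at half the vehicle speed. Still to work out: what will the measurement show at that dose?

Let's follow the empty area from the scratch to the final percentage. We remove a strip of cells, wash away the debris and record the starting gap. Over the next day, that area can shrink because cells move in or because division pushes the sheet forward, and it can grow if cells die or detach.

Since AA6 inhibits a metabolic enzyme, we should ask whether reduced division or increased death could pass for slower movement. To matter, either would need to produce an appreciable difference in cell number or coverage. Here the monolayers stay intact and cell numbers stay essentially constant in every condition, so neither has much room to contribute.

Next we turn movement into area. With two roughly straight edges, the area covered is scratch length times the total distance advanced. Could we run out of gap and compress the difference? The vehicle wells still have 40% open at 24 h, so we haven't reached that ceiling. If we picture a 500 µm gap, each vehicle edge advances 150 µm and each treated edge advances 75 µm. Dividing by the starting area then preserves that ratio, provided the starting widths are similar.

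We should therefore see about 30% of the starting gap closed at 50 µM, leaving about 70% open, compared with 60% closed in vehicle. That is half the vehicle closure, and under these conditions it reflects slower migration.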